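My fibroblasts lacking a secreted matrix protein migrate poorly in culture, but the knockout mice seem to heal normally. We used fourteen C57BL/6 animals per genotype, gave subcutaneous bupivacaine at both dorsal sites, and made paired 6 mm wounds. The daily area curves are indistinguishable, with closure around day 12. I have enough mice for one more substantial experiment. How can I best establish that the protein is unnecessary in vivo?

Spend those mice on comparing the genotypes with and without bupivacaine. The injection can impede closure for several days and cost wild types their advantage, so identical treatment can produce matching curves despite a real defect. The finishing day may reveal nothing. Support for this is limited and other groups' findings conflict, which is why you need your own control.

1. Randomise knockouts and wild types to bupivacaine or saline, operating on all four groups concurrently. Settle on a shared alternative analgesic with veterinary staff, noting that systemic drugs can also influence repair.
2. Express wounds as fractions of their starting area and average the two within each mouse. Calculate the early area under the curve as f(0)/2 + f(1) + f(2) + f(3) + f(4) + f(5)/2.
3. Fit genotype, injection and their interaction, reporting the interaction's confidence interval. Use your existing variance to choose numbers. Masking shows as delayed wild types and a reduced genotype gap with bupivacaine.

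If saline uncovers a deficit, follow up with protein versus vehicle on paired knockout wounds. If it doesn't, check expression in your strain and try another background before generalising. Until then, report the result as unresolved under bupivacaine.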